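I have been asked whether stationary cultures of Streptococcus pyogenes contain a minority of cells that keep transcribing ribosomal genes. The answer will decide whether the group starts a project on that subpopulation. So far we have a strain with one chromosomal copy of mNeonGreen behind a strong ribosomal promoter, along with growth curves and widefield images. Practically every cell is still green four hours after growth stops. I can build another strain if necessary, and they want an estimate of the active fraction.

I cannot count green cells as active, because plain mNeonGreen lingers for many hours once division stops. I need an ssrA degradation tag. My E. coli habit says ASV, but in S. pyogenes that leaves a single-copy reporter almost invisible, and I could mistake active cells for silent ones. LDD, supposedly the stable control, stays visible and loses about half its signal in three hours.

I will therefore append the species' own full ssrA tag, with its last three residues changed to LDD. Untagged and promoterless controls go at the same site, and growing cells must clearly outshine the promoterless strain.

The decay estimate rests on bulk measurements in one strain, so I will check ours. After confirming susceptibility, I will add 100 µg/mL spectinomycin or water, first in exponential phase and then separately at arrest, and image hourly. Silent cells should dim without going dark. Only untreated cells that stay brighter than the blocked distribution at the same time point will count toward my active fraction.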